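Whenever a quality rule demands something that success does not require, usable samples get rejected. Root DNA prepared with an inhibitor-removing kit can have terrible ultraviolet purity ratios and still support PCR, because the absorbing contaminants need not hinder the enzyme. Only trying the rejected extracts reveals the mistake.

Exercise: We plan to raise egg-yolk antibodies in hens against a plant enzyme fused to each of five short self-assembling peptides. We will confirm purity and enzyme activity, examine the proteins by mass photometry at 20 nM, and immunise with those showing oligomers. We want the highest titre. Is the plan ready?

Solution: An instrument reading again determines what receives a practical trial, so its false negatives will stay hidden. Oligomer detection replaces the purity ratio, and immunisation replaces PCR. Weak assemblies can separate at nanomolar concentrations, so useful fusions could be lost.

In mice, a peptide fusion that looks monomeric by light scattering can be much more immunogenic than unfused antigen. For hens and mass photometry this remains a suspicion, so amend the plan to test it. Include one or two pure, active, apparently monomeric fusions beside any oligomeric ones and the unfused enzyme, matching dose and adjuvant. Measure yolk titres against the unfused enzyme, and keep whichever construct performs best, regardless of its measured mass.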